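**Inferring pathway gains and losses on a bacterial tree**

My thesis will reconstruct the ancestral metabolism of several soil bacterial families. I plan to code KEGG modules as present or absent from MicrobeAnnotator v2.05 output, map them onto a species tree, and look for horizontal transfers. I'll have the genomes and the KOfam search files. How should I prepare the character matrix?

**Best answer:** Settle which ortholog calls deserve to count before coding any characters. Your software applies no score filter to KOfam profiles that lack thresholds. Poor matches can therefore complete a short module in unrelated families, a pattern your reconstruction could read as transfer or ancient presence.

Look up which profiles have no threshold in your database release. If your calls include them, examine the e-values and set those calls aside. Rebuild the scores, letting each protein contribute its remaining accepted hit with the smallest e-value. Some excluded genes may be real, so coding the affected modules as absent could invent losses.

Strict thresholds also leave gaps, especially in poorly studied families. For each protein still unannotated, take raw hits that reach half their profile's threshold and have e-values no higher than 1e-5. Add the ortholog only if they are unanimous. Such additions are less firmly supported than ordinary calls.

Run the reconstruction with modules changed by exclusion coded as unknown. Before claiming a transfer based on a short module or added call, review reference alignments, domains and flanking genes.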